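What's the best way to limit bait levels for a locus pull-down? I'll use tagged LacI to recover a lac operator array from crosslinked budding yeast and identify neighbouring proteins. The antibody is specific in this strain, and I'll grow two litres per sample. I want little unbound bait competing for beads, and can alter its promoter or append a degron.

Antibody cross-reaction would be the usual concern, but you have specificity covered.

Your yield depends on a long-lived complex, and one of your options shortens the life of a component. Breakdown that reaches molecules on their sites behaves like a faster off-rate, which matters most when natural release is slow.

A degron would thus probably remove bait from the array before you ever add crosslinker. At low matched background, it dims GFP-LacI spots around 15-fold, perhaps partly by interfering directly. Your loss may differ, but you risk recovering too little chromatin and missing real neighbours.

The amount of unbound bait doesn't tell you how much is bound when lifetimes differ. Reduce it through synthesis, using stable LacI under a weak promoter, with the tag at the C-terminus. Before growing litres, run small ChIP-qPCR tests across several promoters. Scale up the lowest expression that gives nearly maximal recovery of the array as a fraction of input.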